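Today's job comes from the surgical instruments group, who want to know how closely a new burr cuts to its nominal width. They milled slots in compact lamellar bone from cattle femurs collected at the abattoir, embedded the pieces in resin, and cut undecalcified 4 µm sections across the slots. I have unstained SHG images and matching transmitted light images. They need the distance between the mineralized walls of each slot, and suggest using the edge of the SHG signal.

My first question is whether the collagen edge and the mineral edge are the same thing here. They can differ on a surface that was laying down lamellar bone in life. Deep osteoid there can be brighter than mature bone despite having few fibrils, and it carries the SHG edge roughly 8 µm beyond the mineral. For such a surface I would register a mineral map of the same section.

These slots, however, were milled after death. Their walls are cuts through existing mineralized matrix, and nothing could have deposited osteoid on them afterward. The SHG edge marks the wall, so I can use the ordinary measurement.

1. I will confirm the pixel calibration and check that the images are not saturated, since saturation can shift an apparent edge.

2. I will look through the transmitted light images for folds, tears and separation from the resin. I will also confirm that the sections were cut square to the slots, because an oblique cut exaggerates width.

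3. I will draw evenly spaced profiles perpendicular to the walls, skipping places where a natural vascular canal opens into the slot. The burr did not make those surfaces.

4. I will take background from the resin in the slot and place each edge where intensity is halfway between background and the adjacent bone. Using the local bone level allows for lamellae that differ in brightness with orientation.

5. I will measure between the two edges on each profile and average the widths within each slot. Subtracting the nominal burr width gives the cutting error.

6. I will report the mean error and its spread across slots, noting which femur each came from.

The images already in hand are enough for this, and I have no reason to book time for mineral mapping.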